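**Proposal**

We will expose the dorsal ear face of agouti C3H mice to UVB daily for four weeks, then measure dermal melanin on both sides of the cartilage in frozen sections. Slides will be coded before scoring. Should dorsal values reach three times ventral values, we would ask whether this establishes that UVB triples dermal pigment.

**Review**

The comparator shares an organ with the target, and a comparator that responds distorts the effect. In immunology, a displayed protein fragment and its carrier molecule can rise together, probably because fragments are limiting, so their ratio understates the change. Here the ventral face might fall, making a modest gain look like a tripling.

That happens in C57BL/6J ears, where shaded dermal melanin drops below control levels and the total stays near normal. C3H may differ, but as designed, the result would establish only asymmetry. Please add matched shams, stained alongside, and measure melanin area per millimetre of ear. Compare each face and their sum with shams, and claim a net dermal gain only if the sum increases.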